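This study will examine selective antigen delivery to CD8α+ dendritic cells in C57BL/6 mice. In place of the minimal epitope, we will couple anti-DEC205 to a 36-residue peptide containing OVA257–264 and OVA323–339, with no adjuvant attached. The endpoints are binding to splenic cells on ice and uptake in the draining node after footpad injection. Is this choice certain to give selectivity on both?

For binding on ice, yes. Coupled OVA257–264 sticks to dendritic cells without needing DEC205, whereas the longer peptide abolishes that staining and allows complete receptor blockade. Its advantage in animals remains unproven. Selective delivery in vivo is established for full-length antigen genetically fused to an antibody lacking Fc receptor binding.

We will therefore retain the longer peptide and include that fusion as the positive reference for node uptake. We will call delivery targeted only if CD8α+ uptake exceeds both CD8α− uptake and that of an isotype bearing the same 36-residue peptide.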